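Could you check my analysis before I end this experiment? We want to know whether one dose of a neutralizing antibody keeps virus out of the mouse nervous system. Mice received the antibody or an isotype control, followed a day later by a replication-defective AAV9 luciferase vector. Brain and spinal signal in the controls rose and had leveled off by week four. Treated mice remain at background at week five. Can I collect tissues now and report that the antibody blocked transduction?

Yes, go ahead. Clear scans mislead when a virus keeps replicating somewhere and rebounds as a single antibody dose wanes, which is why those infections need months of observation. Your vector cannot replicate, so there is no growing reservoir to reach the brain later. Collect tissues as planned, compare log-transformed signal between groups using each mouse as one observation, and report the reduction along with the detection limit. The degree of blocking varies between labs and antibodies, so confirm yours with routine vector genome qPCR on the collected tissue.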